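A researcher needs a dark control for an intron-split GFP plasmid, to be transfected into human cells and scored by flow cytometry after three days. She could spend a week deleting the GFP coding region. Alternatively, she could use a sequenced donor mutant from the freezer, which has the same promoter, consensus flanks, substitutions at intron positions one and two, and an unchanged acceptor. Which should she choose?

Using a subtle alteration in place of outright removal raises the question of whether enough activity survives to be seen. Expected darkness can fail, as when a fly larva's optic nerve glows, for unknown reasons, despite a repressor of its label. In this reporter, a lone donor substitution between consensus flanks leaves a substantial green population, probably because some splicing persists across many plasmid copies. Such a control would overstate background.

That tolerance, however, extends to only one hit. The freezer construct is changed at both donor positions, which turns the reporter off under these conditions. The deletion would cost a week without improving the answer, so she should use the existing mutant.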